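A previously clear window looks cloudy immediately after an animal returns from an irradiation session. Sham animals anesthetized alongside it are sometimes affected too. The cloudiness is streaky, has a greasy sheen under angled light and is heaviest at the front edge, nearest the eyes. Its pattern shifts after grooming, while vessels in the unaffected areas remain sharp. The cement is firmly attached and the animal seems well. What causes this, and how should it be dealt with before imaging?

This is almost certainly eye ointment, applied during anesthesia and then groomed back over the window. That explains the greasy streaks nearest the eyes and the affected shams, and a pattern that moves with grooming has to be on the outer surface.

With the mouse head-fixed, lift off the bulk with a dry, lint-free swab, wiping from front to back, away from the eyes. Water alone won't shift a petrolatum base. On glass, follow with a swab barely dampened with 70% ethanol or isopropanol, avoiding the eyes, skin and cement. On acrylic or plastic, use a little dilute mild detergent instead, since alcohol can craze it. Finish with sterile water, and repeat with fresh swabs until the sheen has gone and the vessels are sharp. Do this before an immersion objective touches it.

Keep protecting the eyes, but use a smaller bead or a water-based gel reapplied as needed, and wipe the window before the animal wakes. A removable cover also helps, used identically in shams.

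If haze remains once the surface is clean, focus through it to see whether it lies beneath the window, and check the seal. Otherwise, you can image straight away.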